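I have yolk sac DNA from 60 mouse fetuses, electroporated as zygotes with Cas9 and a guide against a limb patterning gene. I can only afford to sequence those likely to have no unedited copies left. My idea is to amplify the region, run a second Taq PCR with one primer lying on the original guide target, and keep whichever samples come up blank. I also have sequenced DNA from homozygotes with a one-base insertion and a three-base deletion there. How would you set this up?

Calibrate both annealing temperature and magnesium on your two mutants and wild type before screening. At the usual 1.5 mM MgCl₂, either indel may amplify, and you would discard fully edited fetuses.

1. Amplify 400–500 bp around the cut normally.
2. Use a 20-base inner primer ending on the first PAM base, with a partner 150–200 bp downstream.
3. Run an annealing gradient in ordinary mix for 16–30 cycles, including Tm +4 °C. This is enough in some labs but not others, so check your controls.
4. In parallel, supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Hold dNTPs at 200 µM, with 0.5 U Taq and 1 ng first product per 25 µl. Run 40–45 cycles, annealing near or above Tm.
5. Work just above the concentration where wild type fails, requiring three positive repeats and blank mutants. Expect a narrow window around 0.8–1.0 mM.
6. Check that about 1% wild type in mutant DNA is detectable, so that mosaics score positive.
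7. Screen under standard and selective conditions. Sequence fetuses with a first product but no selective band.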